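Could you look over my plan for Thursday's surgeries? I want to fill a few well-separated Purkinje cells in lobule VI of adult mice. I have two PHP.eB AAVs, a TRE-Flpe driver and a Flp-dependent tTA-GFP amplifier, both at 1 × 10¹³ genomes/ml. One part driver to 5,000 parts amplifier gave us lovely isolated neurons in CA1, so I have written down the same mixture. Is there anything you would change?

Raise the driver to about 1:30. Labelling starts only when leaky Flpe switches on an amplifier, which happens much less readily in Purkinje cells, so your CA1 mixture would probably label almost none.

Mix 3 µl of amplifier, 1 µl of tenfold-diluted driver and 1 µl of diluent. Pilot 1:10 and 1:100 alongside it, with replicates, because the cerebellar starting value rests on little evidence. Change only the driver, since diluting everything makes activation fall nonlinearly. After three weeks, choose the ratio giving separable arbors just off the injection centre.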